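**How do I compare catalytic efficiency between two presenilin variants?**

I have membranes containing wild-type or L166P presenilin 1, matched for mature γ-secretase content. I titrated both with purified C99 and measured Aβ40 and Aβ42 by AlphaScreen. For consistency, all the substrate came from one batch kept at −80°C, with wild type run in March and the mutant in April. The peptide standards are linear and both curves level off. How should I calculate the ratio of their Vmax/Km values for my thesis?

**Best answer:** Repeat both titrations side by side, starting immediately after you elute, neutralize and quantify a new C99 preparation.

Vmax/Km is the slope at low substrate, exactly where frozen C99 can mislead. Especially after a week at −80°C, it can give a strong plateau while the lower points scatter, lag or step. Your ratio could therefore partly reflect an extra month of storage. Aβ aggregates probably bridge the beads, which synthetic standards fail to mimic. This rests on one laboratory's qualitative observations, and the size and direction of the Km error are unknown, so you cannot correct the old numbers.

Read the new reactions promptly, with C99 diluted below 5 nM and matched in the standards. Serially dilute low-substrate reactions from each variant. Calculated Aβ multiplied by dilution factor should stay constant within replicate error. If no range passes, purify again, since more replicates cannot remove bias.

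Then fit v = Vmax[S]/(Km + [S]) separately for each product, and divide the mutant's apparent Vmax/Km by the wild type's.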